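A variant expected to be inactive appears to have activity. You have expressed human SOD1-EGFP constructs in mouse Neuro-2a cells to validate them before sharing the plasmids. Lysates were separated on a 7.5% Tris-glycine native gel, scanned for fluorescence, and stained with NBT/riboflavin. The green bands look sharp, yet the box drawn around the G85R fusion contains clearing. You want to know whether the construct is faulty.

**Suspect the host enzyme first.** Endogenous mouse SOD1 and SOD1-EGFP run too close together on this gel to be measured separately. Sharp green bands offer no reassurance, because the mouse protein shows up only in the activity stain. Its clearing can make an inactive fusion look functional.

**Confirm the cause.** Load an equal amount of untransfected lysate beside your samples, align the scan with the stain, and copy the fusion's box into that lane. Clearing inside it cannot come from your plasmid. Subtracting background from an empty patch of gel will not remove this contribution.

**Change the tag.** Move the wild type and variants into tdTomato fusions for activity gels, reserving EGFP for imaging and denaturing immunoblots. At a loading where both signals are linear, divide background-subtracted fusion clearing by the matching fluorescence, leave out the mouse band, and normalize to wild type.

**Verify the fix.** The tag recommendation rests on qualitative evidence from a single cell line and gel system. Require both untransfected and G85R-tdTomato lanes to lack clearing at the fusion positions. Otherwise, alter the gel percentage or run length.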